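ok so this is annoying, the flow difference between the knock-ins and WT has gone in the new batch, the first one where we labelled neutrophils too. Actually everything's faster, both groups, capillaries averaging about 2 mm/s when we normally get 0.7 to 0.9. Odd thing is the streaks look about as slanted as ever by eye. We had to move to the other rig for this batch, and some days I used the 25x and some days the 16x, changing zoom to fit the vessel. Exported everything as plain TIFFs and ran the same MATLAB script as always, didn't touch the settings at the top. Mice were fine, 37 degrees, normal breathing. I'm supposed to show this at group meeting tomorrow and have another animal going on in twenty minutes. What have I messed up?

Most likely the script is using the old rig's calibration, which is fixable. Sizeable speed changes can barely alter shallow streaks by eye.

1. Check microns per pixel and line time. Changing objective and zoom gives each scan a different error, which could bury your difference. Get both from the original files or rig log, then multiply each velocity by (true/script pixel size) and (script/true line time). Try one file first. If the metadata are gone, recalibrate your logged settings with a stage micrometer.
2. If the difference is still missing, suspect the label if it was anti-Ly6G. Even labelling doses may clear stalls and improve flow in knock-ins, while WT have few to clear. This isn't settled, so compare flow before and after injection in both groups.

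For the next animal, fix the objective and zoom, save native files, and record flow before giving antibody. Tomorrow, call this batch provisional pending recalibration.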